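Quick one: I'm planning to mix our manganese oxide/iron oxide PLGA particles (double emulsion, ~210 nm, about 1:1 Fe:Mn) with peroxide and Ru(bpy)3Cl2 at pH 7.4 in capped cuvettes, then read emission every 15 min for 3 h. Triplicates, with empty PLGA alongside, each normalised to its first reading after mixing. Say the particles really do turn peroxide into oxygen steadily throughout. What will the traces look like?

Oxygen quenches Ru(bpy)3 emission, so the metal oxide traces should fall progressively from 1 while empty PLGA stays close to 1.

Could the dye dim without any oxygen being made? Bleaching and peroxide attack should be slight for this robust dye with thirteen brief readings at pH 7.4, and the empty PLGA cuvettes share both exposures. The oxides will absorb and scatter some light and might quench a little dye on contact, but that is present from the first reading and divides out on normalisation. To mimic your signal it would have to grow for hours, and 210 nm particles barely settle or erode in that time.

So expect a clear downward curve separating from a nearly flat control. It will get shallower even with steady oxygen production, because intensity follows 1/(1 + K[O2]). If you start air-saturated and have enough peroxide to approach oxygen saturation, it could reach roughly 0.4–0.5, levelling off as further oxygen escapes into bubbles or headspace. Slower production will give a gentler, almost straight decline.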